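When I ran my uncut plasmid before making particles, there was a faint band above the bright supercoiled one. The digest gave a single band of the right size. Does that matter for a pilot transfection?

No, that's a normal plasmid prep, so go ahead with the pilot. The faint upper band is most likely open circular (nicked) plasmid, or possibly a little dimer. Both run more slowly than the supercoiled monomer and give the same linear product when cut, which fits your single band of the right size.

Nicked plasmid still expresses, and a small amount won't noticeably affect your result. Roughly 80% supercoiled or better is a common target, and a bright lower band with a faint upper one is usually good enough to judge by eye.

A few things will make the pilot easier to interpret:

- Use the same prep for every condition, so DNA quality can't explain differences between formulations.
- Include a well with that plasmid and a standard transfection reagent. If it expresses and the particles don't, look at delivery first.
- Freeze the stock in small aliquots to limit repeated thawing.
- Keep the gel image as a baseline. If you later release DNA from the particles, run it beside untreated stock to see whether processing has nicked it.

I'd only make a fresh prep if the upper band grows to rival the supercoiled one or a smear appears below it.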